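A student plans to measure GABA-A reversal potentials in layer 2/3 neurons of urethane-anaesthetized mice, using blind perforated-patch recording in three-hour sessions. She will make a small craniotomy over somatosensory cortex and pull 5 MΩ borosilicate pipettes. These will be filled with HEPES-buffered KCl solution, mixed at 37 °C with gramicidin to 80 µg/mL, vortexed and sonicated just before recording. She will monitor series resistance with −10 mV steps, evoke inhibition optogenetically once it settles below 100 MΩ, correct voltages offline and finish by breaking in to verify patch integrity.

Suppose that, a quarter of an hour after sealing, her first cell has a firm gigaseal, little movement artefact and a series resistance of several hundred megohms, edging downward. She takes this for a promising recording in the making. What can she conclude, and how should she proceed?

A firm seal shows that the patch is stable, but will it ever give enough access? Slice protocols allow 30–60 minutes, yet she is using warm, freshly mixed gramicidin at 80 µg/mL in vivo, so that timetable need not apply. Reasoning goes no further. What has been found experimentally is that successful patches reach roughly 50 MΩ within ten minutes, while those still above 100 MΩ reportedly never get there. This is a working rule on modest evidence, but her cell is well outside it.

If she changed nothing, she would probably watch the resistance creep down without becoming usable, take each small fall as progress, and finally blame bad luck when the seal went. A few such waits would consume her three hours. She should withdraw now and try a new pipette, timing each seal and moving on whenever resistance still exceeds 100 MΩ at ten minutes.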